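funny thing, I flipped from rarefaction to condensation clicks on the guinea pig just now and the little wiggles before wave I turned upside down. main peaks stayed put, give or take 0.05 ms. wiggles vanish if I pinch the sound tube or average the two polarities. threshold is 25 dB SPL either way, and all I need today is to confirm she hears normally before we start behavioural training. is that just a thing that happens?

Yes, that's normal. The wiggles are the cochlear microphonic, a hair cell potential that follows the stimulus waveform, so it flips with polarity and cancels when you average the two. Electrical artefact would flip too, but it would survive pinching the tube, so you've already done the right control.

The main peaks are neural and stay upright, and a 0.05 ms shift between polarities is ordinary. With those peaks and a 25 dB SPL threshold both ways, her click ABR looks normal, and you can go ahead with training.

Use alternating polarity if you want a cleaner wave I, and save today's traces as her baseline. Clicks can miss a narrow frequency loss, so if the task uses particular tones, check those quickly while she's still set up.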